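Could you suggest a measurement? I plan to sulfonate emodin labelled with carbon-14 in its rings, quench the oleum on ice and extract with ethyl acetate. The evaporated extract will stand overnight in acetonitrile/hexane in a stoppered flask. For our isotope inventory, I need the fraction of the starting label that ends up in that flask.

An unstabilised mixture left overnight can change, which matters whenever the answer depends on its original form. For instance, the transporter LAT4 can become useless for blotting in scraped gut lining, probably because digestive enzymes attack it after collection.

Your mixture will change too. In those solvents at room temperature, di- and trisulfonated emodin convert fully to one monosulfonic acid in about three hours, a handy way to gain selectivity before purification. But you are counting ring carbon, and losing sulfonic acid groups removes none of it from the flask.

Ordinary liquid scintillation counting the next day will do. Evaporate the solvents, dissolve the entire residue in a known volume, and count small replicate aliquots with the usual correction for colour quenching. Scale up to the full volume and divide by the starting activity.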